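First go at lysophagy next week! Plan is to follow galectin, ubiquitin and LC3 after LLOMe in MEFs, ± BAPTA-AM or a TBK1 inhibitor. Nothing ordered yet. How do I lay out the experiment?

I'd run a pulse and chase on coverslips: 1 mM LLOMe for one hour, wash, then fix at 0, 3, 8 and 24 hours, alongside untreated cells. Early points show recruitment, and later ones show clearance. Use next week to pilot 0.5, 1 and 2 mM without inhibitors, choosing the lowest dose that gives clear puncta in most cells.

Order these now:

- Get LLOMe, BAPTA-AM, bafilomycin A1 and the TBK1 inhibitor GSK8612. MRT67307 also inhibits ULK1, which muddies autophagy experiments.
- Choose mouse-reactive antibodies from different hosts, such as rat galectin-3, mouse FK2 for ubiquitin and rabbit LC3B, with cross-adsorbed secondaries. Add LAMP1 for a parallel stain. Stick with galectin-3 for damage, since BAPTA-AM can block galectin-8 recruitment and mimic protection. That isn't established for LLOMe, so co-stain and score them separately if you want both.

Then run four arms, each with and without LLOMe:

- Match the DMSO in the vehicle arm, ideally at 0.2% or less.
- Load 10 µM BAPTA-AM for 30 minutes beforehand, as long exposures are toxic.
- Start 5 to 10 µM GSK8612 an hour beforehand and maintain it throughout.
- Add 100 nM bafilomycin at washout as your blocked-clearance control, stopping at 8 hours. Pretreatment can prevent LLOMe damage.

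Fix in 4% paraformaldehyde and permeabilise with digitonin, since Triton can weaken LC3 staining. Cold methanol is the fallback. Count galectin-3 puncta per cell and the fraction carrying ubiquitin or LC3, aiming for 100 cells per condition in three independent experiments.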